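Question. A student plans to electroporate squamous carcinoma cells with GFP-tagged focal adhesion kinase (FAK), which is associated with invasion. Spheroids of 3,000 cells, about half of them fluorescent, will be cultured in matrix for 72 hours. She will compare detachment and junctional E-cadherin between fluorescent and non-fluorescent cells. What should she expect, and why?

Model answer. Her two groups inhabit one culture, so neither is untouched. A comparator with activity of its own takes away from the measured effect and can outweigh it. In bacterial capture assays, for example, particles lacking the target protein make a misleading blank because they stick anyway, probably through sugars.

Her blank is the non-fluorescent population. Its behaviour cannot be deduced, but largely qualitative evidence with FAK indicates that it supplies most detached cells and has weakened E-cadherin, while fluorescent interior cells retain theirs. The mechanism is unknown. She should expect FAK to look protective even though transfection increases detachment.

To avoid this reversal, she needs separate reporter-only spheroids of matching size and efficiency as the baseline for total, fluorescent and non-fluorescent cells. She should report each difference, comparing E-cadherin at equivalent positions. Because dark cells may have lost the transgene, she should claim an effect on neighbours only after mixing labelled, never-transfected cells with test or control transfectants and scoring the labelled cells.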